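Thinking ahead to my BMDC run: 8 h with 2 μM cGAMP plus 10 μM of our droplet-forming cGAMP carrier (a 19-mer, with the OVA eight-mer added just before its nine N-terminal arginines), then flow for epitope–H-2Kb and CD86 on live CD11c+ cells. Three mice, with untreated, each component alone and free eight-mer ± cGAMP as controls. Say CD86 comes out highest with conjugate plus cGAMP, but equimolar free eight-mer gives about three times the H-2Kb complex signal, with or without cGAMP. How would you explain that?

The free eight-mer most likely wins because it skips antigen processing. SIINFEKL is already the right length to bind H-2Kb directly at the cell surface, and 10 μM is far more than it needs for efficient loading. The conjugate generally has to be taken up, reach the cytosol, be cut precisely at the epitope's C-terminus and have the product loaded and exported. Each step loses material and uses part of your 8 h, so a threefold gap is unsurprising. Surface loading doesn't need STING either, which fits the free peptide's advantage with or without cGAMP.

CD86 reports activation, which here should follow cGAMP delivery. Could adding the epitope beside the arginines have spoiled the carrier? If delivery had failed, conjugate plus cGAMP should look much like the single components, yet it gives your highest CD86. All nine arginines are also still there to bind cGAMP, so that is a poor explanation for the gap.

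I'd read this as a conjugate that delivers both adjuvant and presentable antigen, with the free peptide serving as your positive control for staining.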